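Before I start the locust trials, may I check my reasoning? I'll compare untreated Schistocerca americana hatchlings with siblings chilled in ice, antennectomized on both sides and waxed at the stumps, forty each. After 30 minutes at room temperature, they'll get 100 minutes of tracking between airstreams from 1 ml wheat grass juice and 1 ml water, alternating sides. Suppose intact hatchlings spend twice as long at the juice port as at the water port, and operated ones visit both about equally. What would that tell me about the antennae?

The operated hatchlings differ in having been chilled, cut and waxed, as well as in lacking antennae. Chilling temporarily disrupts nerve and muscle function, but locusts generally recover from brief cold immobilization within minutes. To explain this result, it would have to abolish a twofold preference after 30 minutes of recovery and throughout another 100 minutes, while leaving the animals able to visit both ports. That is unlikely after a short chill. Persistence of the deficit late in the recording would argue further against it.

The wax could also do more than seal the wounds. Excess heat could injure such a small head, and stray wax could cover the eyes or palps. A small, barely molten dab should do neither, and substantial injury should show as reduced walking and fewer total visits. Chilled siblings given a dab of wax beside intact antennae would check both handling steps.

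Provided the operated hatchlings explore normally, the result would indicate that antennae are needed for the normal preference for wheat grass volatiles in this assay, most likely through olfaction, since water approximately matches the humidity. It would not show that antennae are the only olfactory organs, because the palps may still detect odors at close range.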